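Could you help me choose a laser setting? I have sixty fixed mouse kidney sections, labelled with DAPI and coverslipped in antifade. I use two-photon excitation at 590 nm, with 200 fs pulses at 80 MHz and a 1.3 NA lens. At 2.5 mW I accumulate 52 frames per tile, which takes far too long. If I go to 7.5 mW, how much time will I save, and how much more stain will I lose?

You will probably lose about as much stain per tile as now. The familiar cube rule predicts 27-fold faster fading, but for mounted DAPI expect 3–9-fold, because its bleaching exponent lies above 1 and no higher than 2. Signal grows roughly as power^1.7, so try eight to ten frames, allowing for slight saturation. Budget 1.4–1.8 times your present dose to be cautious.

These estimates have little data behind them. On fresh tiles at 2.5, 5 and 7.5 mW, divide fading rate per frame by signal per frame, then take the fastest setting whose cost you can accept.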